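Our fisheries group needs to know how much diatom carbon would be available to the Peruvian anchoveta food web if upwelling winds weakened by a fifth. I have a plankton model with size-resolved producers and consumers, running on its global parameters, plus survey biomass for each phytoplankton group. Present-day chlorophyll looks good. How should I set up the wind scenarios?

Most people would accept the chlorophyll fit and perturb the winds immediately. However, if grazers share one low-food refuge, your baseline may hold few diatoms, undermining the forecast.

First set each grazer's threshold to T = 0.012·V^0.27 mmol C/m³, using its volume V in µm³. Drive feeding with whatever total preference-weighted prey exceeds T, so small cells stay grazed and large ones can accumulate. This scaling is tentative, so verify that it matches surveyed coastal composition better than a common threshold. Only then weaken the winds.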